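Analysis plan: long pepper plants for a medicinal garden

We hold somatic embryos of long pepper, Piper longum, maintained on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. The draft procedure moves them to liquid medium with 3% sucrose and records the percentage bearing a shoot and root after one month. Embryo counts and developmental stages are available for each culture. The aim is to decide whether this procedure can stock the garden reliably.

Conversion sugar will be the main experimental factor. In black pepper, sucrose gives respectable conversion but frail roots, costing roughly half the plantlets at hardening, whereas glucose gives sturdy taproots and few deaths. The draft endpoint would miss such a difference. That knowledge has a narrow base, and some species prefer sucrose or maltose, so long pepper needs its own comparison.

We will randomly assign at least three flasks each to glucose, sucrose and maltose at 30 g/L in hormone-free liquid SH, leaving maintenance cultures unchanged. Medium will be refreshed on day 15. On day 30, a blinded assessor will grade taproot thickness, branching and glassiness. All groups will then be potted directly and hardened identically, so that handling cannot be confused with sugar.

The primary outcome, calculated per flask, will be the fraction converted multiplied by the fraction surviving. We will adopt the sugar with the best yield and report variation among flasks. Any claim about mechanism will require equimolar controls, because 30 g/L is about 167 mM glucose but only 88 mM sucrose.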